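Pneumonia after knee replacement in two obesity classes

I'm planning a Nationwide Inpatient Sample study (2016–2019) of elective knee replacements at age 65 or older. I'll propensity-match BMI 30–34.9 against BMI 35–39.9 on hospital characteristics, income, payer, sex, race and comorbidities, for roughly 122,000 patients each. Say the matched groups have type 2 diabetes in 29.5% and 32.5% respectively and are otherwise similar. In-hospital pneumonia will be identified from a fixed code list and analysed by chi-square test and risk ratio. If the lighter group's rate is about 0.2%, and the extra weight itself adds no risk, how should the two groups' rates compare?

Let's start with what separates our groups besides weight. We have three extra percentage points of diabetes in the heavier group, and that won't cancel. If diabetes doubled pneumonia risk, a generous assumption, our risk ratio would be 1.325/1.295, or about 1.02. That moves 0.200% to 0.205%, roughly six extra cases on 244. Even a tripling gives only 1.04, so this imbalance cannot produce a meaningful difference.

Next we ask whether coding errors cancel. BMI is recorded selectively, and milder obesity might be coded more readily in complicated admissions, inflating the lighter group's rate. But both groups needed a BMI code, their comorbidities are matched, and they share the operation and pneumonia definition. We have little reason to expect a large distortion between adjacent classes.

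Finally, 122,000 per group looks like a weighted national count. If so, we really observe about 49 pneumonias per group, and an ordinary chi-square on weighted totals would overstate precision. That affects our interval, not our expected rates.

So we should expect essentially equal rates, about 0.2% in each group, with a risk ratio near 1.0. Chance could give roughly 0.84–1.2 if those are actual records, or 0.67–1.5 if they are weighted, in which case we use a survey-adjusted test.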